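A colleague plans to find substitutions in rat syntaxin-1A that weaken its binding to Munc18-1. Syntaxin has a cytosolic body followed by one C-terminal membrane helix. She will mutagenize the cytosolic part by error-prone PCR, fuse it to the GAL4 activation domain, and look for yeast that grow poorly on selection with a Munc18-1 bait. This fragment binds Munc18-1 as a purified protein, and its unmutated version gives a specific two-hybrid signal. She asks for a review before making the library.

Put the unmutated cytosolic fragment on every plate, because each mutant will be judged by how far it falls below that reference. Include an empty-vector control, and score growth without histidine and without adenine. Recover the weak clones, sequence them, retransform them and blot for the fusion, since premature stops and unstable proteins also reduce growth.

I did consider the missing helix. The lettuce transcription factor LsNAC069 loses real partners in this assay when its C-terminal anchor region is removed, and a SNARE could conceivably do the same. If she were searching for new partners, or interpreting a fragment that gave no signal, I would ask for an anchored prey beside the deletion.

Here, however, the purified fragment binds Munc18-1 and the same fragment already works specifically in yeast. The binding she wants to map therefore does not require the anchor. A well-expressed mutant that loses the signal is informative about that binding. I recommend making the library in the cytosolic construct as proposed.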